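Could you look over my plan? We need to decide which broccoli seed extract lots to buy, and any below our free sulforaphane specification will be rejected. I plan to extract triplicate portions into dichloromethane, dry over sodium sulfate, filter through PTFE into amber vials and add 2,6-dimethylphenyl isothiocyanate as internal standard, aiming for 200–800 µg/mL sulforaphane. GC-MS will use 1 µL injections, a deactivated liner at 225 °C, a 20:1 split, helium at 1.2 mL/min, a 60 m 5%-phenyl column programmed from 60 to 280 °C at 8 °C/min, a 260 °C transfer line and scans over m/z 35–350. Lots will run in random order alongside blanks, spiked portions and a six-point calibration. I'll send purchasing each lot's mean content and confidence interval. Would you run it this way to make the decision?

Your purchasing decision depends on sulforaphane reaching the detector equally well from standards and extracts. Loading looks reasonable: 1 µL at 200–800 µg/mL with a 20:1 split puts roughly 10–40 ng on the column, enough for full scans and unlikely to overload it. Dichloromethane extracts free sulforaphane well, and leaving glucoraphanin behind is appropriate for your specification.

Heat is more troubling. Sulforaphane is an alkyl sulfoxide that can eliminate methanesulfenic acid to give 3-butenyl isothiocyanate. With about 25 mL/min passing through the inlet, residence is roughly a few seconds, which limits the damage at 225 °C. However, liner deactivation cannot prevent a reaction that occurs within the molecule itself. The long column then adds far more exposure. Your oven passes 160 °C at 12.5 minutes, and I would roughly expect elution at 200–230 °C, another five to nine minutes later. That is around a hundred times the inlet residence or more, so a cooler injection alone might not solve the problem. Material decomposing along the column would smear into the baseline.

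Would calibration cancel the loss? It would if the surviving fraction stayed constant, but co-extracted seed oil and accumulating liner residue can alter both vaporisation and breakdown. Your aromatic internal standard has no sulfoxide and cannot track this reaction. Lots could therefore read low, or high if their matrix protects the analyte better than clean solvent does. Spiked portions could flag the mismatch, but would not reliably correct a loss that varies between lots and injections. Tight confidence intervals could still surround biased means, which matters most near the rejection limit.

I would make one change before using the results for purchasing: quantify by reversed-phase liquid chromatography with UV or MS detection, exchanging the extracts gently into a compatible solvent and keeping your calibration, blanks and spikes. I am confident that thermal breakdown is a real risk of misclassifying borderline lots, though I cannot predict its size on your instrument.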